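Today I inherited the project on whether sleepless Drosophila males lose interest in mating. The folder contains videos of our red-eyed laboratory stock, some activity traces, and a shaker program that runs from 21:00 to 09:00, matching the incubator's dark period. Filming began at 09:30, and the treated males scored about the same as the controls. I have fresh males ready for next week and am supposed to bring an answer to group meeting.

I should extend shaking to 13:00, giving 16 hours (ZT12-ZT4) at 15 seconds per minute. Repeating the inherited program would probably give another null, because darkness-only shaking mostly spares morning courtship. Sixteen hours should cut it sharply. Even twelve should lower it if run from 01:00 to 13:00, though that moves the test time too.

Then I need to rule out simple battering. My long program contains 16 × 15/60 = 4 hours of motion. Running 05:00 to 13:00 at 30 seconds per minute also gives four, with no extra chance to recover. If those males court far more, I can point to prolonged wakefulness.

I will film 24 males from each program and 24 undisturbed males for ten minutes at 13:30. Siblings in monitors will tell me about walking, lost sleep and rebound relative to the same hours before deprivation.

Support for these schedules is narrow, and our stock may differ, so next week counts as a pilot. For now, I can say only that the overnight program produced no obvious deficit.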